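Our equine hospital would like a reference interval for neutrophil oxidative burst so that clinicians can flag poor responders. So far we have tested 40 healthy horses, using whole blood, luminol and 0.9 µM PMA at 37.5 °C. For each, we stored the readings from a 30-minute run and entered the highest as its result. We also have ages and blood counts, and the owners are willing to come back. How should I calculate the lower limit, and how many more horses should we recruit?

Invite the owners back before calculating anything. With this stimulus and temperature, horse blood reaches its maximum at about 50–60 minutes, much later than the 10–15 minutes familiar from pigs or deer. Your stored results are probably points on the upslope, and a limit built on them would flag horses with a slow but perfectly strong burst.

1. Find when each stored maximum occurred. If it is at or near the last reading, the peak was not established. Extrapolation cannot reliably recover it.
2. Retest a few horses for at least 90 minutes and look for a clear downturn, going longer if necessary. Knowledge of the timing is slim and comes from patients, so healthy animals may differ. Adopt one duration that comfortably covers your slowest curves.
3. Collect fresh heparinized blood from the reference horses, count neutrophils in the same draw, and begin within 30 minutes.
4. Add 10 µl of blood and 10 µl of 10⁻⁵ M PMA to 90 µl of 10⁻⁴ M luminol. Prepare a second tube with buffer instead of PMA. Keep both dark at 37.5 °C and measure every 5 minutes throughout the adopted duration.
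5. Divide by the neutrophil count, so that having few cells is not mistaken for having inactive ones. Take the corrected peak as the result, and retain the curve. A separate interval for area would add little.
6. Plot the results against age, since output per cell appears to increase in older horses.
7. Aim for at least 120 healthy horses, and take the 2.5th and 97.5th percentiles, with 90% confidence intervals. Leave the short runs out.

Test patients under identical conditions, and recheck the timing after any change in PMA concentration or temperature. Tell clinicians that a flag indicates low output and is not a validated diagnosis of stress.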